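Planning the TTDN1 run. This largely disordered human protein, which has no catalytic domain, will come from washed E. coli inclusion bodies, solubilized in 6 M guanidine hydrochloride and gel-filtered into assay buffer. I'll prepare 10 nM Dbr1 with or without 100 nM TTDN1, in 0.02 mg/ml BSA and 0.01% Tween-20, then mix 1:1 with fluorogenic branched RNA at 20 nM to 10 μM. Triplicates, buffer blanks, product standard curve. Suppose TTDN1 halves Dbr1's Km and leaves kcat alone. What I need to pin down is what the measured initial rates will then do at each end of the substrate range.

I'll start with what is in the well. Taking the stated concentrations as before mixing, I have 5 nM Dbr1, 50 nM TTDN1 and 10 nM to 5 μM RNA. Halving Km at constant kcat makes the rate ratio (Km + S)/(Km/2 + S), where Km is the value for Dbr1 alone.

Could the TTDN1 preparation cleave the reporter itself? It is in tenfold excess, and buffer blanks wouldn't reveal that. But it has no catalytic domain, and washing inclusion bodies, denaturing and gel-filtering should leave very little active nuclease. A survivor would have to rival 5 nM of an efficient enzyme on its own substrate, which seems unlikely. A TTDN1-only well would confirm this cheaply.

I also wonder about having only two substrate molecules per enzyme at the bottom. If Km is roughly a few hundred nanomolar or more, Dbr1 binds only a few percent of the RNA at most, so the equation holds. I do need the earliest part of those traces, because they will bend quickly and late slopes would understate the difference.

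So I expect TTDN1 to nearly double the initial rate at the low end, where rate follows kcat/Km, and the curves to converge on the same Vmax at the high end. For an illustrative Km of 500 nM, the ratio is about 1.96 at 10 nM, 1.33 at 500 nM and 1.05 at 5 μM. If Km is nearer 2 μM, about a 20% advantage will remain at the top, simply because saturation is incomplete.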